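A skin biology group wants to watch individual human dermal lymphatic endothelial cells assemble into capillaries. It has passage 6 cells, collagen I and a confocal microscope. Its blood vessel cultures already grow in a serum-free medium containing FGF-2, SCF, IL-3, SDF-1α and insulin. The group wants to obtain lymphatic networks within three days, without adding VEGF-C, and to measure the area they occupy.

Supplement the very first feed with forskolin, IBMX, SB239063 and tubacin. The reasoning starts with what an endpoint image records.

A tube appears when cells form vacuoles, open lumens and connect, and it is counted only if it survives until fixation. The five factors suffice for blood endothelium. Lymphatic cells instead yield mostly cords that apparently dismantle themselves, so waiting longer is unlikely to help.

If excessive contraction and regression signals are responsible, which remains unproven, they should be opposed while tubes are forming. Forskolin (10 µM) and IBMX (100 µM) raise cyclic AMP, which tends to relax endothelium. SB239063 (10 µM) blocks the stress kinase p38. Tubacin (10 µM) inhibits HDAC6, preserving tubulin acetylation.

Accordingly, set 2 million cells/mL in 2.5 mg/mL collagen for 30 minutes, then immediately overlay the five-factor medium containing all four compounds. Refresh both factors and compounds after two days and fix after three. Branched networks should open during that last day, without VEGF-C or phorbol ester.

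The benefit has not been quantified, so compare CD31-stained optical cross-sections against gels given factors only.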